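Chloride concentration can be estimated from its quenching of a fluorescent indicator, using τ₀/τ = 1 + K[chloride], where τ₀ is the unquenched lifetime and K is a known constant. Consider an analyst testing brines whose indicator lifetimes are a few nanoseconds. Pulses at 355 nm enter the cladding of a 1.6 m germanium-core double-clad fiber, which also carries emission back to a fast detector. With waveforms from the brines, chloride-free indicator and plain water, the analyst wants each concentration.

The concentrations depend on excluding the fiber's fluorescence, which overlaps the indicator's spectrum. Whole-record analysis shortens lifetimes, especially in dim, quenched samples, and so overstates chloride. Fortunately, the fiber emits mainly at its launch end, producing a burst about 16 ns before the indicator's light completes the round trip. Gate each record from the intervening valley through five to seven lifetimes, subtract the baseline, and derive both τ and τ₀ from gated pulses. Then calculate [chloride] = (τ₀/τ − 1)/K. Evidence for this separation is limited, so confirm that water gives a flat gated trace.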